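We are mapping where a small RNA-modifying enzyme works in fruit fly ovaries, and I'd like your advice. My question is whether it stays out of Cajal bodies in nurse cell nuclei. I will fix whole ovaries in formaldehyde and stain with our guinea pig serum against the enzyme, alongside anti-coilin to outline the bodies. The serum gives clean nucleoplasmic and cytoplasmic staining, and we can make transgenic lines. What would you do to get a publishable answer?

I would first establish that your serum can see the enzyme inside a Cajal body. Coilin staining shows only that anti-coilin works there, and staining elsewhere is no guarantee. In chicken cells, one p32 antibody labels an overexpressed fusion in the nucleoplasm but misses its nuclear puncta, for unknown reasons. Whether fly tissue or your serum behaves similarly needs testing.

Make a line expressing a GFP fusion of the enzyme that retains the epitopes and reaches the nucleus. Process its ovaries exactly like your experimental ones, keeping both secondaries distinguishable from GFP. Confirm that the serum detects the diffuse fusion. Next, pick out coilin bodies enriched in GFP's own fluorescence, and see whether the serum signal rises there too. This tests the serum and does not show that the native enzyme enters.

Should the serum follow GFP, publish a negative endogenous stain as "no detectable enrichment". Should the fusion stay outside the bodies, say that the serum is unvalidated there. Should it miss GFP-positive bodies, publish endogenous recruitment as undetermined.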